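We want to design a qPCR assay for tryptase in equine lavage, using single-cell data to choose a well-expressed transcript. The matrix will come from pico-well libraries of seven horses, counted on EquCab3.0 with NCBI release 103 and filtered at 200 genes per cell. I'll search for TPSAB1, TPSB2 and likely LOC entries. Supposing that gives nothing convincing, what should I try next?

Each of those searches assumes that the gene is either properly named or still awaiting a name. In incompletely curated genomes it may already be listed as something else. A failed search then says nothing about expression, and relaxing filters won't change the label.

For your reference, the evidence points, strongly though indirectly, to tryptase being recorded as RET. You could give up on an abundant target, or design primers to a weakly expressed relative.

Next, therefore, work backwards from the mast cells. Pick them out with MS4A2, FCER1A and LTC4S, and scan their highest fold-change markers for oddities. Try `FeaturePlot(obj, features = "RET")`, which should light up the same cells. Then translate that entry from your reference. Expect around 275 residues if it is tryptase, compared with around 1,100 for the kinase, and confirm high homology to human tryptases with the histidine, aspartate and serine triad intact.

If it passes, design primers from that exact transcript, and don't order an assay by the name RET. Describe the target as tryptase, since these checks don't distinguish TPSAB1 from TPSB2.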